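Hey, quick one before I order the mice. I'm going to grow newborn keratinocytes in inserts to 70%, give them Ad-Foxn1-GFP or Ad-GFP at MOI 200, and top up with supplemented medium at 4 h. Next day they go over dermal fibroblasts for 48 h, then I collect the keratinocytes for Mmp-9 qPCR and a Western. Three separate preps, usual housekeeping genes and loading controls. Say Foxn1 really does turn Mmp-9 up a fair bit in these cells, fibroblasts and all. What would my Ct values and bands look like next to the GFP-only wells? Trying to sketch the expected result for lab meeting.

You're harvesting about three days after transduction, so the thing to weigh is whether Foxn1 will still be active. It would have to fade within a day or two to hide the effect. Adenoviral expression is normally strong by 24 hours and lasts several days, and keratinocytes starting at 70% won't divide enough to dilute out MOI 200. Your harvest falls comfortably in that window, with time for both Mmp-9 message and protein to build up.

For the sketch, each doubling takes about one cycle off the Ct. A fourfold rise might move Mmp-9 from an illustrative 27 to 25, giving a ΔΔCt of −2. Mouse pro-Mmp-9 runs at roughly 100–105 kDa, and because much of it is secreted, the increase in lysate may be smaller than the mRNA change.

So draw the Foxn1 wells with **Mmp-9 Cts roughly 1–3 cycles lower (two- to eightfold up) and a darker Mmp-9 band** than GFP-only in all three preps, with housekeeping Cts and loading bands level.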